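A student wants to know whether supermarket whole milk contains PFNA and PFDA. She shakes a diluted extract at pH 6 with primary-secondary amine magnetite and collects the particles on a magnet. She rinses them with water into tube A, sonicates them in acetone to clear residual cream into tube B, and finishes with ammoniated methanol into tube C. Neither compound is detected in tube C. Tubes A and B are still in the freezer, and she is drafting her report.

**1. Can she report that the milk contains neither compound?**

She cannot, because she has probably measured the wrong tube. Her procedure assumes that the particles retain PFAS until base is added, as a weak anion-exchange cartridge would. In fact, half a minute in plain acetone can remove most long-chain PFAS, leaving tube C negative even for contaminated milk.

**2. What should she send for analysis?**

She should send tube B. She should remove any particles, evaporate it nearly dry under nitrogen, redissolve it in 200 µL of methanol, and use a polypropylene vial with no PTFE liner. Next time, she should freeze and filter out the fat before loading.

**3. How can she confirm where the compounds went?**

Evidence for this sequence is indirect, so she should repeat it with a blank and with spiked and unspiked milk, measuring all three tubes. Labelled standards must go in after elution, or they will disguise losses. For each tube, percentage recovery is 100 × (amount found − unspiked amount) / amount added, after accounting for the aliquot used.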